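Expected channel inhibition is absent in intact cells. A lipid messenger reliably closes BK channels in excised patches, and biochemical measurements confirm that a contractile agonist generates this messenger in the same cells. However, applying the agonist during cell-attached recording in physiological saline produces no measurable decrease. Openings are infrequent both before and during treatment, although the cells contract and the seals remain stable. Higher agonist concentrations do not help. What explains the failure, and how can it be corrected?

Most likely, the channels are already too nearly closed for inhibition to show. BK open probability is very low at resting voltage and calcium. The agonist also raises calcium and probably depolarises the cell, both of which favour opening, so higher doses can strengthen the opposing effects.

Hold calcium high first, to provide activity to inhibit and prevent a further rise. Add 1 µM ionomycin in saline containing 1.8 mM calcium, with the pipette at 0 mV. Keeping ionomycin present, record three to five minutes each of stable plateau and agonist (longer if openings remain sparse), then washout. Interleave vehicle and receptor antagonist controls, and confirm by imaging that calcium rises no further. This tests for inhibition without establishing its physiological size, since normally the agonist may simply prevent BK activation.

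Avoid EGTA, thapsigargin or BAPTA-AM unless you have checked that messenger production survives them, since some phospholipases need calcium.

If activity stays too low or unitary amplitude shifts, use a calcium-containing bath with about 140 mM KCl to bring the cell near 0 mV. Depolarise the patch to between +40 and +80 mV (pipette negative), aiming for an NPo of about 0.3 to 1.

If there is still no decrease, apply the lipid itself while cell-attached, then excise and reapply it at matched voltage and similar activity. Inhibition in both configurations suggests that too little endogenous messenger reaches the patch, so switch to perforated-patch recording, where receptors and channels share the exposed membrane. Inhibition only after excision points to metabolism or binding inside the cell, and blocking the lipid's breakdown is then the next experiment.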